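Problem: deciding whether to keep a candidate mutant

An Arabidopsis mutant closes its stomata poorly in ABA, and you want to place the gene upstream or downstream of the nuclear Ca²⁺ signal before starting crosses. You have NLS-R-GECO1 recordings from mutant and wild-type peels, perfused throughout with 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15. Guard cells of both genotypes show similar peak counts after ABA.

Placing the gene downstream now could send your crosses in the wrong direction. The perfusate's 20 µM CaCl₂ can generate nuclear peaks by itself, high potassium notwithstanding. A mutant with a weak ABA response may produce those peaks normally and so resemble wild type. The irregular signals are hard to disentangle, so record again.

1. Give both genotypes three hours of light in the complete buffer.
2. Just before imaging, change to an otherwise identical buffer without CaCl₂. Collect five minutes of baseline at ten-second intervals.
3. Supply 20 µM ABA or vehicle for 45 minutes, still without calcium. Then test the sensor with 100 mM CaCl₂ for five minutes.
4. Compute (F − F₀)/F₀ using the baseline mean. Compare genotypes by curve area and by rises and falls of at least 0.5, provided that exceeds your noise.

This remedy has a narrow evidence base, so confirm that vehicle traces remain flat and wild type still responds. A reduced mutant response then suggests that the gene contributes to the nuclear signal. An intact response favors a downstream or parallel role.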